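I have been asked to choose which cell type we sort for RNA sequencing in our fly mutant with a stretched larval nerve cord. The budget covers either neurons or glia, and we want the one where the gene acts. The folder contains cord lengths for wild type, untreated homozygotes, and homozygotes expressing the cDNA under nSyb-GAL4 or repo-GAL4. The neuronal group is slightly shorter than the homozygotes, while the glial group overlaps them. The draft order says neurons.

Hold the order until each driver has been measured in homozygous mutants without the cDNA. My choice of tissue rests on two rescue estimates, and both currently assume that the driver does nothing.

I particularly doubt that for repo-GAL4, which disrupts a gene that glia need. If it lengthens our mutant's cord, then getting back to the ordinary mutant length would be a substantial recovery, and I could be discarding the more responsive tissue. Conversely, a neuronal driver that shortens the cord would mimic rescue. I cannot tell from this folder whether either happens.

I will look up both insertions and raise each driver-only mutant group (D) beside its rescue group (R), matching the driver chromosome and reporter and leaving out Tubby animals. For each tissue, I need D − R with a confidence interval, then (D − R)/(D − W), where W is the wild-type mean.

Partial recovery might just undo harm from the driver. I will therefore repeat the promising result with a second driver, check where else that driver is expressed, and then choose the cells.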